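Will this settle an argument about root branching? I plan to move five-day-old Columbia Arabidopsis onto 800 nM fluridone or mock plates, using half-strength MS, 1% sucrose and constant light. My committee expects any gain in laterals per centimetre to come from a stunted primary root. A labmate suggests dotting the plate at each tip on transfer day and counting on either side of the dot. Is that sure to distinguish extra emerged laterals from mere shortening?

Yes, for emerged laterals it will. The root above the dot was laid down before treatment, so a higher count there than in matched controls cannot come from dividing by a shorter length.

Without the dot, you could wrongly concede the argument. Under your conditions, fluridone can increase laterals on the older root while reducing them on later growth. A total lets those changes cancel, and counting only new growth leaves the gain out.

Dot the tips on both fluridone and mock plates as soon as the seedlings are in place. Four days later, record a count and a length for each side of every dot, and compare each side with its mock equivalent. Bear in mind that a deficit below the dot may partly reflect less growth.

The dot won't tell you whether more laterals were initiated, since existing primordia might just emerge earlier. That claim needs primordium counts in cleared roots. For your committee's question, use the dot, and if the upper count exceeds mock, conclude that shortening is not the whole explanation.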